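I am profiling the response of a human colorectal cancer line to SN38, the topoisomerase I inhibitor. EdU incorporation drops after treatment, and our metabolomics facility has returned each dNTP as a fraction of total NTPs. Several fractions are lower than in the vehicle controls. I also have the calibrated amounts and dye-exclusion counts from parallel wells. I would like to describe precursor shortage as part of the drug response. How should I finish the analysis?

A fraction like this falls when the dNTP decreases or when the NTP total increases. In human cancer cells, SN38 can raise major NTPs per cell roughly two- to threefold, enough to make a steady or growing dNTP pool look depleted. The drug also blocks replication downstream of ribonucleotide reductase. With production continuing and use reduced, your starting expectation should be modest accumulation of some dNTPs.

First, recover the calibrated amounts of all four NTPs and all four dNTPs. Divide each by the number of intact cells extracted, estimated from your parallel wells. Avoid total biomass, because dead cells that have lost their contents would pull the values down.

Second, compare summed NTPs per intact cell between drug and vehicle. This matters most for your claim. If they agree, you can use R = (dNTP/ΣNTP after SN38) ÷ (dNTP/ΣNTP after vehicle). If they differ in either direction, base your conclusions on dNTPs per intact cell. An unchanged dNTP divided by a tripled NTP total gives an R of one third.

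Third, cover several concentrations and times, including the lowest exposure that reduces EdU incorporation. Extract equal cell numbers rapidly in the cold, using a procedure validated for your line. Ice-cold 10% trichloroacetic acid with 15 mM MgCl₂ is one option if the facility can accept it. Measure viability and DNA content at each point, since gathering cells in early S phase can itself alter average pools.

Finally, present absolute amounts and judge the four dNTPs together. Claim restricted supply only if several fall markedly per intact cell. Increases in most argue against it, and one small decrease does not demonstrate reductase inhibition.

With SN38, dATP and dTTP are the likeliest to rise. The literature is mixed, however, so test that expectation in replicate cultures of your own line.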